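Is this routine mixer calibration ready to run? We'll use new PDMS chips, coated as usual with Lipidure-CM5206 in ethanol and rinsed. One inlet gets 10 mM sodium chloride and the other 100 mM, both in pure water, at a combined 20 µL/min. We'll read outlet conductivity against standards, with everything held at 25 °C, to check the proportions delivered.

Conductivity is notoriously sensitive to temperature, but you're holding samples and standards at the same one. I did pause over a coating cast from a liquid that hardly swells its substrate, since that probably gives poor anchorage. With this MPC polymer, ethanol can leave PDMS about as sticky to protein as it began, whereas 0.5 wt% in 1:9 (v/v) ethanol/chloroform blocks durably.

For that weakness to lower an outlet concentration, though, the stream must carry something that the walls take up. Yours contains no protein, and PDMS doesn't appreciably remove sodium chloride at these concentrations, whether coated or bare.

Go ahead with your usual chips. Prime them, wait for a steady reading, and calculate the proportions from your standards.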